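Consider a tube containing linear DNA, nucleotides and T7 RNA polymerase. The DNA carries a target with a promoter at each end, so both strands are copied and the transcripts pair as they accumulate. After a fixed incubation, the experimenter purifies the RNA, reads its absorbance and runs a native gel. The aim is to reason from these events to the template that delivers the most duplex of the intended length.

Each duplex needs one complete transcript of each strand, so yield cannot exceed the scarcer strand's supply. When both come from one stretch of DNA, polymerases must travel through it in opposite directions. Interference should then reduce completed transcripts, although such collisions are inferred rather than observed.

Removing opposing traffic requires a separate target copy for each strand. Therefore, point two promoters away from a central spacer of about 225 bp, each into its own copy. Because they read opposite DNA strands, the copies must be direct repeats. Inverting one would produce identical transcripts. In vitro, this arrangement raises yield roughly three- to sevenfold.

Each transcript must also end. Place three terminators beyond each copy and linearize in the backbone. Stopping at different terminators leaves unequal single-stranded tails, so digest with RNase T1 as well as DNase. This combination gives fewer apparent multimers than run-off.

Unpaired RNA also absorbs light, so measure only after trimming and purification: micrograms = A260 × 46.5 × dilution factor × mL. Correct for the gel's full-length fraction, and compare layouts under your own conditions, since longer incubations might narrow the difference.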